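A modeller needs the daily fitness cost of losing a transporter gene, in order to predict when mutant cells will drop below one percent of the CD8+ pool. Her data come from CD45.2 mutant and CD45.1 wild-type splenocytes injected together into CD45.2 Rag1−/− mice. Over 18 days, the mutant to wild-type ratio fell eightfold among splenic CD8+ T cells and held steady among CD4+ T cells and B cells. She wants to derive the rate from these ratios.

Using ln(8)/18 would charge the gene for any congenic disadvantage and could predict disappearance far too early. Limited evidence indicates that background alone can leave CD45.2 CD8+ cells two- to tenfold behind here, while sparing CD4+ and B cells.

Let R be the CD8+ output ratio divided by input. If background contributes a factor b and the gene a factor g, then R = bg. A matched, concurrent transfer of wild-type CD45.2 cells against the same competitors gives R₀ = b. Hence g = R/R₀, and the average daily cost is (mean ln R₀ − mean ln R)/18. She must measure R₀ before forecasting.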